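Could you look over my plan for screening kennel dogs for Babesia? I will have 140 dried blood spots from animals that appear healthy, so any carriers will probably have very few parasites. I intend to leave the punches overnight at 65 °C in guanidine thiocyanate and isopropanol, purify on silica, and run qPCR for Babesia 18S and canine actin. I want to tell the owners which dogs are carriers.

Test the overnight step before committing your samples. With scarce *Plasmodium falciparum*, that treatment leaves parasite DNA undetectable while human actin improves, so missed infections look like sound negatives. One hour of lysis avoids the loss. This is known from one cultured strain in laboratory-made spots, so for Babesia it is a risk to check.

Make the buffer with 3 M guanidine thiocyanate and a carefully measured 16.7% isopropanol by volume. Prepare six matched spots of weakly Babesia-positive dog blood. In your usual tubes and caps, lyse three overnight and three for one hour at 65 °C, with a blank, timing them to finish together. Purify immediately and run the Babesia qPCR.

If the overnight signal vanishes or its Ct rises beyond replicate scatter, adopt one hour. If it is no worse and the blank is clean, confirm that in your final assay before keeping overnight lysis. If both fail, check the alcohol, buffer and PCR.

Include a weak positive spot and a blank in every batch, and clear no dog when that positive fails, however good its actin looks.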